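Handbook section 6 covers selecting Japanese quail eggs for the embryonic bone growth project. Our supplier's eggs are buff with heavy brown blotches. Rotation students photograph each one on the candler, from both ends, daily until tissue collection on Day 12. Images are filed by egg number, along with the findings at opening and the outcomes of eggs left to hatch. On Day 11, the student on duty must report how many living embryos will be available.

1. **Assemble reference images for each age.** Use eggs that hatched to learn when the air cell acquires a crisp outline, because haziness before then is uninformative.
2. **Classify by that outline in the blunt-end view.** Enter sharp and smooth as alive, hazy as dead or infertile, and poor images as unreadable. This is the deciding step, since the outline degrades as the contents decay.
3. **Never fail an egg for lacking vessels.** Blotches can conceal both vessels and blood rings, so the chicken rule risks undercounting usable embryos.
4. **Break ties with the pointed-end view.** A clearly bounded, evenly dark shadow favors survival. Disregard size alone, as decayed yolk can look large.
5. **Review earlier images of failures.** A growing, clear-edged shadow shows that the egg was fertile.
6. **Validate locally.** The cue comes from ibis and may not transfer. Compare blind calls with findings at opening, separately for live and dead embryos, and calculate kappa between students.
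7. **Get an experienced second candling before disposal.** Novice errors remain common.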